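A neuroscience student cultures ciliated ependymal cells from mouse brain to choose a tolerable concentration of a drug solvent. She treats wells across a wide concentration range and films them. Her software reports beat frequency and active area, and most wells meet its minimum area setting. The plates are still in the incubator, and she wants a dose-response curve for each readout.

Frequency and active area share one source, pixel fluctuations, so both can remain substantial in largely dead cultures.

1. Does sufficient area validate a frequency? No. Drifting debris might produce both, hiding toxicity.

2. What should she do before fitting? She should assay viability in the filmed wells. Where lactate dehydrogenase release or cell loss corroborates low viability, she should report cytotoxicity and omit that well from both curves.

3. What counts as low? No threshold is validated. She can start at 50% of matched control, check against pilot histology, and then lock it.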